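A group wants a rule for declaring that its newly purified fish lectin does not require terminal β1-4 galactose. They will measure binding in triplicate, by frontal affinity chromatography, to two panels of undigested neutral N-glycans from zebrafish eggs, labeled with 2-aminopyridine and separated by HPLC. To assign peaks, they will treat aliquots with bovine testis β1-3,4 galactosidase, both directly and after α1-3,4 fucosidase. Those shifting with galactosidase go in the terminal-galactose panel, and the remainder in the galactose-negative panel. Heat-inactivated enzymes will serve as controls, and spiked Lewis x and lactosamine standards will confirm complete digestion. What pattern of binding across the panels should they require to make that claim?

The claim would rest on binding to glycans in the galactose-negative panel, and membership of that panel means only that a peak failed to shift. Treating resistance as absence works for familiar mammalian antennae, where galactose is either accessible on lactosamine or shielded by a Lewis fucose that the fucosidase removes. The two spiked standards represent exactly those cases. Together with the heat-inactivated controls, they deal with dead enzyme, insufficient digestion of ordinary substrates and spurious shifts. Sialic acid capping is not a concern in a neutral fraction.

Zebrafish glycans, however, include antennae with an additional galactose, Galβ1-4Galβ1-4(Fucα1-3)GlcNAc. This ends in β1-4 galactose, but that residue is attached to another galactose beside a fucosylated GlcNAc. The galactosidase may cleave it poorly, and the extension may also hinder the fucosidase, so neither treatment is guaranteed to move the peak. Complete digestion of Lewis x and lactosamine says little about this structure. If it resists, a glycan bearing the very residue in question lands in the negative panel, and a fish lectin could plausibly prefer it.

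A lectin that strictly requires terminal β1-4 galactose could then bind both panels, or even favor the supposedly negative one. Triplicate affinity measurements would make that result precise without correcting the assignment. Conversely, binding only to the positive panel would offer no support for independence. What is needed is at least one real ligand whose lack of terminal galactose is established by something other than enzyme resistance.

They should therefore accept no panel-level pattern as sufficient, and should analyze the bound peaks from the negative panel by tandem mass spectrometry, looking for hexose-extended antennae. If a pure peak proves to have only mannose or GlcNAc termini and shows reproducible, concentration-dependent retardation beyond a nonbinding reference, they can declare that terminal β1-4 galactose is not required. Peaks with extended or ambiguous antennae should be excluded from that evidence, and if those are the only binders in the negative panel, they should withhold the claim.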